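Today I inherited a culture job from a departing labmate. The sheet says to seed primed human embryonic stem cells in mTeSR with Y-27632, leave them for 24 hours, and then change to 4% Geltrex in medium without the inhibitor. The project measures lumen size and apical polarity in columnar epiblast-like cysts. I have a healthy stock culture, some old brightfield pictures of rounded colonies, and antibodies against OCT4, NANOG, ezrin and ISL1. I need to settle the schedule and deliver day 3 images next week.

The only step that gives me pause is the wait before the matrix, because it influences which cells form. If I needed germ cell-like cells without adding BMP4, a 24-hour wait would defeat the purpose. I would have to overlay at about two hours, with Y-27632 still in the medium, to get irregular cysts of mixed lineages.

This project needs columnar epiblast-like cysts, however, and a later overlay suits those. Bringing it forward would encourage mixed structures that make lumen measurements harder to interpret. I will follow the sheet as written.

1. I will prepare imaging dishes with a 1% Geltrex coat, allowing at least an hour at 37°C.
2. On Tuesday at 11:00, I will plate a single-cell suspension at 30,000 cells/cm² in mTeSR with 10 µM Y-27632 and leave it in the incubator overnight.
3. On Wednesday at 11:00, I will mix Geltrex into cold mTeSR at 4% (v/v), with no Y-27632, and use it to replace the plating medium.
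4. On Thursday, I will feed with a fresh batch of the same mixture.
5. On Friday, I will fix the dishes and stain for OCT4, ezrin and ISL1 with a nuclear counterstain, checking NANOG in a parallel dish.
6. I will collect confocal stacks, measure each lumen at its widest plane, and score whether ezrin lines the surface facing it.

A late overlay can also produce squamous amniotic tissue, so I should not assume that every hollow structure belongs in the analysis. I will set the inclusion rule before looking: a cyst must have a columnar wall, retain OCT4 and lack ISL1. Flattened, ISL1-positive structures will be tallied separately.

The old pictures cannot tell me how this line divides between those two outcomes. The first stained dish will, and I can use that count to decide how many fields to image. Nothing here calls for changing the timing, so I will book the microscope.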